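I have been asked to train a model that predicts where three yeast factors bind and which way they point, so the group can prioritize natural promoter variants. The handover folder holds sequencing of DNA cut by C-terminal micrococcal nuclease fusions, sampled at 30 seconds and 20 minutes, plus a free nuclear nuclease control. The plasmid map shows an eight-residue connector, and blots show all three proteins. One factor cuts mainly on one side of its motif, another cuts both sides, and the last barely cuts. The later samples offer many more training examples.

My model will learn whatever produced the labels, so I need to separate binding from the behavior of these constructs.

The connector worries me most. I cannot label the quiet factor's sites as unbound when its nuclease may simply fall short of the DNA. Nor can I label the two-sided factor as unoriented, because a flexible tail could let the enzyme visit both flanks.

First, I will request a common cassette with about 33 mostly hydrophilic residues between factor and enzyme, most supplied by 3×FLAG. That length is a working default with thin support, and reach is only a likely explanation. I will have old and new fusions run together for each protein.

Second, I will look at the domains to find which terminus lies nearest DNA. For the two-sided factor, I will ask for an N-terminal version. Further trimming might erase its signal without revealing a direction.

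Third, I will build tracks from the 30-second samples. At each base, I will calculate fragment ends × genome size / mapped fragments, then subtract the same quantity for free nuclease. A fusion supplies peak labels only if known sites clearly exceed random regions, with something near tenfold or higher being reassuring.

Fourth, I will take motif matches with p < 0.001, put them on a common strand and average ends per base over 100 bp. A dominant flank supports an orientation relative to the motif. A symmetric profile gets the label "unknown."

Finally, I will keep late, poor-motif peaks out of training unless another assay confirms them. They may be incidental cuts in open chromatin beside true sites, which the control would not rule out. I will run random positions through the identical motif search and alignment, then compare DNA shape and the fraction within 250 bp of a strong site. Otherwise, I could end up ranking variants by a pattern that my own alignment created.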